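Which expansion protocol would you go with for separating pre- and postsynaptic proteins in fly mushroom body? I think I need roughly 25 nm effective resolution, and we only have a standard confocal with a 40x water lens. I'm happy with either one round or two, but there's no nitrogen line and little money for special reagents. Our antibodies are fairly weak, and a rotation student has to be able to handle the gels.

I'd use Magnify, which gives sturdy gels at up to about 11x in one round, without nitrogen. Staining after denaturation often helps weak antibodies, and the extra reagents, mainly methacrolein and dimethylacrylamide, are inexpensive.

1. Gel the fixed brains with the published recipe, handling methacrolein in a hood.
2. Soften in hot SDS and urea, skipping proteinase K, and wash thoroughly.
3. Stain for two to three days, testing each antibody alongside Brp (nc82).
4. Expand fully in water, trim to the mushroom body to suit your working distance, and measure the expansion.

Expect roughly 25 to 30 nm laterally if your lens is NA 1.1 or higher, so measure synapses seen side-on. If your epitopes don't survive denaturation, stain first and use TREx, accepting dimmer signal.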